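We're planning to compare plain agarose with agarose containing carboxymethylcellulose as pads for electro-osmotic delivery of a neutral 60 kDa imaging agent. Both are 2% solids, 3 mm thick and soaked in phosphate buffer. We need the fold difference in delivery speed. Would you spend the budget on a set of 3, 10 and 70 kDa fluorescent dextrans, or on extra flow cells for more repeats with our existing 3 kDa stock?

Extra repeats would sharpen a number measured on something far smaller than what you deliver. Molecules of different sizes can take different routes through a mesh, and changing its ingredients may change who gets through easily. Matching the solids doesn't match the routes.

Should your additive favour bulky molecules, the existing stock would understate its benefit, however precisely you measured it. I can't say that agarose does this. In 2% gelatin gels, though, an anionic polymer can reverse the size trend: bigger dextrans lag in the plain gel and lead in one containing polyacrylate, roughly tripling the gap between the gels. The mechanism is unconfirmed, and results vary between groups.

Buy the set and find out. Run every size through both materials in your phosphate buffer, at least three times each. Obtain the field from current times pad resistance, divided by thickness. Mobility is then the front's speed under current, minus its speed during an equal rest, divided by that field. Work out the fold difference separately at each size, and use the 70 kDa figure to estimate your agent's.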